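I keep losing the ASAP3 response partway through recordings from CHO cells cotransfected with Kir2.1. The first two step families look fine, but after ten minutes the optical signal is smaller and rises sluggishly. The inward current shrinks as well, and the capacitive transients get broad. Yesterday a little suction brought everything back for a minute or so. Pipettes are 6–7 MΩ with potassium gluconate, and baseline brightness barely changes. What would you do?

Your patch is almost certainly resealing. As access resistance rises, the membrane charges slowly and more of the command voltage is lost across the tip, giving broad transients, less current and a smaller, slower optical response. The rescue by suction is the giveaway, and the steady brightness argues against bleaching.

I'd make these changes, in this order:

1. Pull wider pipettes, around 2.5 to 4 MΩ in your gluconate solution, with a short taper. This is the change most likely to fix it.
2. Complete the break-in with brief suction pulses until the transients stop sharpening, aiming for access below about 10 MΩ. If it creeps up, apply gentle suction early or hold very slight negative pressure.
3. Check that the pipette isn't drifting by comparing your first and last images. Land away from the nucleus, which can plug the tip, and filter the internal solution that day.
4. Measure access before and after every family with a 5 to 10 mV pulse from around −20 mV, where Kir2.1 conducts little. Compensate by 70 to 80%, and reject families where access exceeds about 15 MΩ or changes by more than 20%. Turn compensation down before clearing the tip, because a sudden drop in resistance can make it oscillate.
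5. Choose cells with modest Kir currents, since 2 nA through an uncompensated 20 MΩ is a 40 mV error. If you're only characterizing ASAP3, leave out Kir2.1. It can shrink the sensor's response and shift its midpoint positive even without conducting, so blocking it with 0.5 to 1 mM barium helps the clamp but is unlikely to restore the normal curve.

If wider tips still reseal, switch to perforated patch with amphotericin B at about 200 µg/mL. Allow 10 to 20 minutes for access to settle. It will usually be higher but steadier. Should the current still fade while the transients stay sharp, that is probably separate Kir rundown, which fresh internal with 2 to 4 mM MgATP helps to limit.

Your early families are probably usable if they meet the same access criteria, so keep running the most important protocol first.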